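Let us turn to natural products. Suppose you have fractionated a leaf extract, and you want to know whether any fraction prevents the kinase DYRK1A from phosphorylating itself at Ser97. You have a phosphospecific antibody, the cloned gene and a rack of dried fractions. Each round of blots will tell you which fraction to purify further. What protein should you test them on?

Use the Y319E or Y319D mutant, expressed in E. coli at about 6 °C and purified cold. Ser97 gets its phosphate during folding, so stripping mature enzyme will not restart the reaction. Chilling holds it back, but wild type made this way gains nothing from ATP. It apparently needs an activation-loop phosphotyrosine first, which your acidic residue imitates. Put that residue at 321 instead, and the protein aggregates. Before spending any fractions, check that ATP at 37 °C strengthens the band, and later confirm active fractions on wild type as it is being made.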